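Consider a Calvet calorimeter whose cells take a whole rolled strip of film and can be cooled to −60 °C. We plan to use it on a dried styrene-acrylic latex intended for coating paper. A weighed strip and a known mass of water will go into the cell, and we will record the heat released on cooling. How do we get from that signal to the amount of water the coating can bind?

Begin with a mass balance. Total water, W, consists of free water, F, freezing bound water, B, and water that does not freeze, N:

W = F + B + N.

Only water that freezes gives a freezing peak. Dividing the free-water peak area by water's heat of freezing per gram at that temperature gives F. Therefore:

Total bound water = B + N = W − F.

Now add time. W is fixed when the cell is sealed, but its division among the three terms is not. Water still outside the polymer freezes as free water. If uptake takes days, an early scan gives a large F and a small W − F, however accurate the calorimeter is.

This is established by DSC for surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C. After a week's immersion, they show free water near −20 °C and freezing bound water near −45 °C on cooling. Freshly wetted, they lack the colder peak, and W − F is roughly 15–50% lower. A few thermal cycles do not close the gap. How far this carries over to a styrene-acrylic is not established, so the procedure includes a comparison.

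First, weigh a strip dry and immerse it in excess water for about a week. Weigh companion strips daily, since continued gain means the result cannot be called an equilibrium value.

Second, reweigh the strip at loading. The increase is W.

Third, prepare a matched, freshly wetted strip with similar W.

Fourth, cool both to −60 °C with one program. In DSC pans, 60 to −60 °C at 5 °C/min works; here, use the same rate for both within your instrument's range.

Finally, calculate W − F and compare the traces. A missing or smaller cold peak in the fresh strip shows that preparation matters. Report the soaked strip's value for the coating, together with its days in water.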